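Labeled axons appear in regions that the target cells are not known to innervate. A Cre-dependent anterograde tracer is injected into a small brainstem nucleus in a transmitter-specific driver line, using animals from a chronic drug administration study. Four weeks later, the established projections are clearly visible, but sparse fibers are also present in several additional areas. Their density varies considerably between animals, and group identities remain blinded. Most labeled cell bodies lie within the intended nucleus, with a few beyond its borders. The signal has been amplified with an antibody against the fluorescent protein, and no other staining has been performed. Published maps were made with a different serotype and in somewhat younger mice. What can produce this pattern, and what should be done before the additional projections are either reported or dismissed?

The likeliest source is the labeled cells outside the nucleus, since neighbors sharing the transmitter also express Cre but have their own targets. Variable spread would explain the differences between animals. Next come real, sparse collaterals revealed by amplification or the different serotype, then passing axons, and finally Cre-independent expression or antibody background. Drug treatment could also induce sprouting or change driver gene expression, altering which cells had Cre when the virus arrived.

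Start with the existing tissue, still blinded. Map every labeled soma, including any in distant regions, and compare fiber density with the number outside the nucleus, normalizing to an established projection. Fibers that appear only with spillover probably come from neighbors. Co-stain for the transmitter marker, look for branching and boutons, and run no-primary and uninjected controls. Keep marker-negative somata in the count, since cells that recently lost the marker may retain enough Cre to be labeled. Then fix the scores and exclusions, unblind, and test for a treatment effect.

Confirm surviving candidates by retrograde tracing from the target, alongside a smaller injection, around 20 to 50 nL, of Cre-dependent synaptophysin reporter. Include Cre-negative animals to test for leak. If the fibers track treatment, stain treated and control tissue for Cre and the marker at the injection time point, and label a cohort before drug exposure to help separate sprouting from altered Cre expression.

Until then, describe them as labeled fibers of unconfirmed origin.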